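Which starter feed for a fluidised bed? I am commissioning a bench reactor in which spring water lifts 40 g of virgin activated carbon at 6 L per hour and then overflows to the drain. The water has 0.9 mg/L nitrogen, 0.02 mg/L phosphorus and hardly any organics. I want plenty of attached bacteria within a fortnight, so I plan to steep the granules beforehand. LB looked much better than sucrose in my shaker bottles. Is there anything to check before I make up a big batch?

Best answer: Check what your overflow delivers, because it points to sucrose. A bottle gets one helping of minerals, which favours LB with its built-in nitrogen and phosphorus. Your bed gets new minerals every minute.

Multiply concentration by flow and time, then divide by dry carbon mass. Over 192 hours, each gram meets about 29 L, containing 26 mg nitrogen and 0.58 mg phosphorus. A dose of 10 mg sugar carbon needs only about 1.2 mg and 0.26 mg respectively. Since sucrose stays adsorbed while those minerals arrive, it can support several times the biofilm that LB does.

Steep your 40 g in 2 L of sterile 0.48 g/L sucrose, shaking for 24 hours. Verify uptake from the drop in dissolved organic carbon, rinse briefly and start the pump. Sample near day eight, because the boost peaks about then and is gone in roughly two months.

Fluidisation may scour off cells, so check the gain against unloaded granules run the same way. If you add a recycle loop, count only fresh water as supply.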